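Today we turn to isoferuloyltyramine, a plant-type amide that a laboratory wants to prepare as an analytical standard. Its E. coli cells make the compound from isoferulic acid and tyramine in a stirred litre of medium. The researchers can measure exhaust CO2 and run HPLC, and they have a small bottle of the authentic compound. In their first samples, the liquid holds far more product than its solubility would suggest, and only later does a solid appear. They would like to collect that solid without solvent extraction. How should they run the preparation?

Many of you will reach for that bottle, because you learned that seeds relieve supersaturation and give large crystals. Leave it closed. For the close relative feruloyltyramine, seeding does relieve supersaturation, yet the broth tends to clog the filter, whether the seed is pure or crude. The cells still go through their initial slump, and they make no more product. Seeds might spread growth over many tiny particles, although that is only a hypothesis.

So start unseeded, borrowing the feruloyltyramine conditions. Use defined salts at pH 7, where the substrates stay dissolved. Once the enzymes are expressed, with an OD600 of 50–75, feed the acid at about 5 mM/h with 10% excess tyramine at 22–28 °C. Doubling that rate risks metabolic collapse. Then let the product overshoot and come out by itself.

Meanwhile, watch the carbon transfer rate. It may fall by half and return over a few hours. Worry only when it stays down and substrate piles up. Early on, that means you need a slower feed, and near the end, it means you should harvest.

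To find how much solid you have, assay the supernatant, assay whole broth dissolved in pH 11 buffer, and subtract the first from the second.

Now filter while the broth is fresh, since more than two days in the refrigerator can cost you dearly. Pull it through 16–40 µm sintered glass, wash once or twice with 30–50 mL of 2% HCl, and dry. Measure what escaped in the filtrate. Check purity by mass too, because peak area misses salts and cell debris.

Isoferuloyltyramine can filter well this way, but the coumaroyl and caffeoyl relatives can clog regardless, so test every product. The warning about seeds also rests on little evidence. If unseeded runs fail, try smaller, sieved or later additions, and compare filtration time and recovery with an unseeded control.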